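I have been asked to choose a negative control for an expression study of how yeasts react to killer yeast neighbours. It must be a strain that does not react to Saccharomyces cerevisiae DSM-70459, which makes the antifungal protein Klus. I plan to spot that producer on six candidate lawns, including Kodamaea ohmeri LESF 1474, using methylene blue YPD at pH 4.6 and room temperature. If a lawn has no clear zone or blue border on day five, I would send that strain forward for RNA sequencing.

The sequencing comparison assumes that my control does nothing, but clearing and blue stain only tell me about inhibition and death. LESF 1474 would pass my test and still be the wrong choice. Under these conditions, DSM-70459 gives it a late white halo enriched in elongated cells, with no clearing, staining or detectable killing. That halo depends on Mlus, the satellite RNA encoding Klus. If I used this strain as my baseline, I could subtract away part of the biology we want.

Whether my other five candidates respond late is unsettled, and one that did would spoil the comparison in the same way. So I will score clearing and staining on day five, keep every plate incubating, and record white rings in their own column. I have no established waiting time, so LESF 1474 becomes my positive control, and I will make the final reading once its halo is plain.

Any ring needs three checks.

1. I will count elongated and normal cells in a counting chamber, sampling the ring and distant lawn on replicate plates. A larger elongated share in the ring separates a shape change from heavy growth.
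2. I will adjust both samples to 1,000 cells/mL, spread 100 µL on YPD, and compare colonies after three days, because a halo can occur with or without killing.
3. I will cure the producer by growth on YPD with 5.0 µM cycloheximide, confirm that it has lost both Mlus and killing on a sensitive lawn, and spot it beside its parent. If only the parent makes a ring, I will call the ring satellite-dependent. If both do, I will not credit Klus.

Candidates that stay blank get the entry "no killing or halo by day N; cell shape not assessed," with the actual day filled in. I will choose the control from those and leave LESF 1474 off the shortlist.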